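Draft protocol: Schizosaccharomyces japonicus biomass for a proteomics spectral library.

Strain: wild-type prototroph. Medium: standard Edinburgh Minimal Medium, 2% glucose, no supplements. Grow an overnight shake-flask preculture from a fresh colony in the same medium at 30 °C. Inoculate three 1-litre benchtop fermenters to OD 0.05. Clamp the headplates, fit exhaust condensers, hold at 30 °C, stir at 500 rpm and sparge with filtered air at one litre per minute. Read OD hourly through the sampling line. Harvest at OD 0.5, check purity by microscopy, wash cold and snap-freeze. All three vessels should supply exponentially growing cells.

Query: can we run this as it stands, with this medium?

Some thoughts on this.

Edinburgh Minimal Medium was developed for S. pombe, so the first consideration is whether S. japonicus needs anything extra. It respires very little and relies on fermentation, but the wild type can grow on defined medium with ammonium, vitamins and minerals. Two percent glucose is ample for OD 0.5, and the preculture in the same medium both adapts the cells and would expose poor growth before the vessels are inoculated. It also tests tolerance of the phthalate buffer.

The fermenters differ from the flask mainly in gas flow and stirring. Sparging removes carbon dioxide as well as supplying oxygen, and cells in unsupplemented medium need bicarbonate to make oxaloacetate, arginine and nucleotides. A dilute culture at acidic pH could therefore lag. However, one vessel volume of air per minute is ordinary for yeast, and actively fermenting cells generate carbon dioxide internally at a high rate. Since harvest is set by density and hourly readings reveal the growth rate, a modest lag would only cost time.

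Hyphal growth could distort OD and change the proteome, but it is mainly associated with nutritional stress or DNA damage, neither of which is expected during a little over three doublings at 30 °C. The planned microscopy would show it anyway. Stirring at 500 rpm is unlikely to harm walled cells, the condensers limit evaporation, and ethanol accumulation and acidification should be minor at this density.

None of these risks is large enough to justify a change. The protocol can be run as written with this medium, and all three vessels are likely to supply exponentially growing cells.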